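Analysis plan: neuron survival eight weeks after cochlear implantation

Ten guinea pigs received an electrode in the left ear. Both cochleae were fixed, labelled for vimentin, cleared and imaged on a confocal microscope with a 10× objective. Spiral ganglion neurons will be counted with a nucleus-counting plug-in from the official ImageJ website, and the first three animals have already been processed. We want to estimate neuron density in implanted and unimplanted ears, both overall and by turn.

The plug-in's version will be established before counting continues. Our counter, ITCN, exists in two versions. The one on the ImageJ website reportedly has no threshold setting and runs at 0.0. It gives about 1.6 times the manual count, probably because it accepts weak intensity peaks as cells. Matching width and minimum distance to the neurons does not remove this excess.

1. We will look for a threshold field. If there is none, we will treat the existing counts as made at 0.0.
2. We will install the version from the Center for Bio-Image Informatics at UC Santa Barbara and set the threshold to 0.1. We will start from a 17 µm cell diameter and an 8.5 pixel minimum distance, adapted to our pixel size.
3. We will outline Rosenthal's canal in about five mid-modiolar sections per region, excluding any shadowed by the electrode.
4. We will count all animals at 0.1, including the first three. Where recounting is impossible, counts made at 0.0 will be multiplied by 0.63. This factor rests on little evidence and gives only a rough whole-cochlea mean. It will never be applied to counts made at 0.1 or relied on for single sections.
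5. A blinded observer will count a subset of identical areas from every turn by hand. The manual total divided by the automated total gives our own factor for each threshold used, and this takes precedence over 0.63. Turns will be calibrated separately, because uneven overcounting could mimic regional loss.
6. We will calculate neurons per 10,000 µm² as 10,000 × count / area in µm². Unimplanted ears should average roughly 20, and a mean above 30 will prompt another threshold check.
7. We will report the plug-in's source, the threshold and any correction, and establish the same details for any published values we compare with ours.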